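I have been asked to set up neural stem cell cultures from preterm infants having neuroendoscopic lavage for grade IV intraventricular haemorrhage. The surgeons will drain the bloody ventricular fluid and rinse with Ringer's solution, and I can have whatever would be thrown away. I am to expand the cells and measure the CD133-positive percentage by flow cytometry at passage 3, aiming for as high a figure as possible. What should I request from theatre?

My instinct is to ask for the biggest volume, but that means lavage, and lavage cultures are only about a quarter CD133-positive at passage 3. The bloody cerebrospinal fluid drawn before irrigation gives about two thirds. Choosing by volume would cost me over half my purity, and combining the two would probably lower it too. So I need to speak to the surgeon before the operation. I will ask for that first fluid in its own labelled 50 mL syringe, filled before any Ringer's enters, and grow my main culture from it alone.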